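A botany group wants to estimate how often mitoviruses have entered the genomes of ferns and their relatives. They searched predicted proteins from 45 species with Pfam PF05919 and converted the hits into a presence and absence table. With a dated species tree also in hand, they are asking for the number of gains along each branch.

Reclassify the hits with competing profiles before reconstructing any gains. A bit score is approximately log2[P(protein | profile)/P(protein | background)]. PF05919's training alignment has included reverse transcriptase (RT) relatives, so host maturases can score highly and masquerade as viral insertions. Therefore, split that alignment phylogenetically into viral polymerase (RdRp) and RT groups, and model each separately. Subtracting their scores cancels the background:

D = S(RdRp) − S(RT) ≈ log2[P(protein | RdRp)/P(protein | RT)].

Clearly positive D favours RdRp. Validate those hits, confirm host flanks, and rebuild the table from the survivors.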